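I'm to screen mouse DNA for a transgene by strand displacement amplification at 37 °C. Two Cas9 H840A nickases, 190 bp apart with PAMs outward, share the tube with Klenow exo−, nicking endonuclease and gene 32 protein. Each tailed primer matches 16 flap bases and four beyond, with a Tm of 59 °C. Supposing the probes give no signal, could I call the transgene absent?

Each copy here heads toward a spot that a protein already occupies. If a polymerase can't shift an obstacle, its product ends early, and the next primer loses whatever binding sequence lay beyond.

Klenow apparently can't shift Cas9. My first strands would then lack the opposite flap sequence, leaving the second primer four bases to hold, with gene 32 protein loosening even those. Copying would stay linear, and I could score a carrier as negative. A blank would tell me nothing.

The Tm I need is that of the 3′ overhang alone, beyond the R-loop, and experience puts the requirement above 50 °C. The flap segment's Tm matters little. I'll extend both overhangs until they pass, probably at 15–25 bases, and confirm that a known carrier amplifies before interpreting any negative.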